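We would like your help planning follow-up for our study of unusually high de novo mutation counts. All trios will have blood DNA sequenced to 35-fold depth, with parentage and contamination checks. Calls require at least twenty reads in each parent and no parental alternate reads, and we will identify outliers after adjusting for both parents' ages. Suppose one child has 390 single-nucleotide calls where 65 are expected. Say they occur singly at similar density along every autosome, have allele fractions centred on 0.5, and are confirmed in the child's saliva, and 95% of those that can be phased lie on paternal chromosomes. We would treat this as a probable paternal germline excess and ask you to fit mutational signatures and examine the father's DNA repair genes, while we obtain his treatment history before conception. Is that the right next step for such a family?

An excess of 325 calls is far beyond counting noise or any error in the age adjustment, so the first issue is whether they are really new mutations. An inherited allele is very unlikely to be missed in twenty parental reads, about one chance in a million at a heterozygous site. Misassigned parentage and contamination are covered by your checks. Mapping problems or a parental deletion would tend to concentrate calls in particular regions, whereas yours would be single and evenly spread.

Could they have arisen in the child's blood? A greatly expanded clone can give allele fractions near 0.5, and saliva is imperfect confirmation because much of its DNA comes from leukocytes. The phasing answers this more firmly. Mutations acquired in a blood clone, or during embryonic growth, should fall about equally on the two parental chromosome sets, and they would not be 95% paternal.

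The numbers also agree with each other. If about 80% of the expected 65 mutations are paternal and all 325 extra ones are too, the total should be about 97% paternal, close to your figure. Only a minority of sites will be phased with short reads, but even eighty would clearly separate that from an even split. Damage carried in by the sperm and converted to mutations just after fertilization remains possible, and your word “probable” leaves suitable room for it.

The proposed follow-up addresses the main causes. A repair defect and mutagenic chemotherapy can each raise the paternal count, and they often leave different substitution patterns. With 390 mutations, we should be able to recognize a strong, distinctive signature, although we could not reliably divide the total among several similar ones. The treatment history will help interpret the fit, and finding no repair variant would not overturn the paternal origin.

Yes, I would proceed with the signatures, repair genes and history as you propose. I would be confident that the excess is real and paternal, though less sure that we will identify its cause.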